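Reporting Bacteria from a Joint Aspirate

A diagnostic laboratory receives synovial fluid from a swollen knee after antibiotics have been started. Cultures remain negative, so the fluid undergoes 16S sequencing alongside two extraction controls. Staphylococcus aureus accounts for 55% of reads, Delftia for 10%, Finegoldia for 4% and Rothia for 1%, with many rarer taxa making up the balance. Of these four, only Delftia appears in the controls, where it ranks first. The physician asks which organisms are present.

Absence from a control is weak evidence. Most contaminating species are so dilute, around one template per reaction or fewer, that each PCR draws a different assortment. Abundant contaminants can reach every reaction, however, and so provide an internal scale.

Begin by verifying that control aliquots separated before PCR share a dominant contaminant. Discard clusters below 50 reads, note the top five taxa in each control, and find which of them is most abundant in the specimen. Here it is Delftia, at 10%.

Taxa exceeding that level are accepted, so S. aureus is reported. Those between one-fifth of that level and the level itself, here 2–10%, are likely present if absent from all controls. Finegoldia qualifies, but must retain the word "likely," because chance contaminants sometimes climb this high. Rothia falls below 2% and is omitted as indistinguishable from background.

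The one-fifth factor is provisional and should be checked with a diluted, staggered mock community. Where load is low and no contaminant dominates consistently, perform replicate PCRs and report only reproducible taxa that controls leave unexplained.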